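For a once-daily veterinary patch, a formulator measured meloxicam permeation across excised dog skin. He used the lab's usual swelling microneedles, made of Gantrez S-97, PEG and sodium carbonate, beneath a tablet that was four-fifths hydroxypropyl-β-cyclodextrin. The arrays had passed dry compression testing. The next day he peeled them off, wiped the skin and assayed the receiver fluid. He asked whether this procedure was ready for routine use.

It needs a check that the needles come out whole. Concentrated hydroxypropyl-β-cyclodextrin can make this gel shed its tips in skin, and dry compression gives no warning. Evidence is sparse and comes from pig skin, so he should run his own 24-hour test with the real tablet and a matched glucose version. Before wiping, he should magnify each array and its site, looking for truncated needles and corresponding fragments. If only cyclodextrin causes loss, he should switch to citric-acid-crosslinked PVA/PVP and test that pairing the same way.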